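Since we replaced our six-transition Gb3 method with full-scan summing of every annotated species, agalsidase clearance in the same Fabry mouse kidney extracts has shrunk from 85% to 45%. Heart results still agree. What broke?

Probably nothing broke. Mouse kidney contains substantial mono- and di-hydroxylated Gb3, which tends to stay near untreated levels while agalsidase clears the non-hydroxylated forms. If your six transitions missed those species, the old panel overstated total clearance. A treatment-insensitive addition nearly as large as your original untreated total would turn 85% into 45%. Heart essentially lacks these species, and its agreement also argues against a general instrument or calculation fault.

The second possibility is misannotation. Accurate mass alone can admit unrelated lipids, isotope peaks and in-source fragments of larger glycolipids, which mouse kidney has in abundance. Gap filling can also add noise for every absent species. Require the expected retention time and confirming MS2, count one adduct per species, and remove features present in blanks. Third, full scan may be compressing the high untreated signals through saturation, which dilution should fix.

To separate these, extract just the original six species from the full-scan files, using the same internal standard. If they give about 85%, the added features are responsible. Sum species by zero, one or two extra hydroxyls (15.9949 Da each) and check whether the hydroxylated classes really stay flat, since that is less certain in females or with long treatment. Rank the added features by abundance in treated kidney and examine the top ten by MS2. A supposed Gb3 that coelutes exactly with a larger glycolipid is probably its fragment, whereas one with hexose losses, a sphingoid base fragment and the right retention time is probably real. Wild-type kidney will show whether it represents storage or normal background. If the original six also give about 45%, rerun untreated extracts diluted fivefold and tenfold, and check the treated peaks and internal standard for interference with a 5 ppm window, if your resolution allows.

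Until that is settled, report the targeted result as clearance of those six species. If the pattern holds, compare treatments on the non-hydroxylated sum, because the resistant pool compresses differences in the total. Show both hydroxylated classes and the total alongside, since they still represent stored substrate, and remember that an uncalibrated sum assumes equal signal per mole for every species.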